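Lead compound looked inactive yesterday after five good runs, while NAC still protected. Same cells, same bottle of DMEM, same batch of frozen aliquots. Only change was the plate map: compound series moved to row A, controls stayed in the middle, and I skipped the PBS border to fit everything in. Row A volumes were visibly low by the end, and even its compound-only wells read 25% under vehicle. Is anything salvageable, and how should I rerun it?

This is almost certainly evaporation in row A, and your five good runs stand. NAC shows that the assay worked in the middle, but the compound series isn't salvageable. Evaporation concentrates the medium and treatments, so scaling up by the missing 25% won't correct it. Record the run as a technical failure, with the reason.

For the rerun:

1. Restore the border with about 200 µL PBS per well, assuming a 96-well plate, and use only the inner 60 wells.
2. Use two plates if needed, each with its own vehicle, challenge-only and NAC controls.
3. Spread compound and control replicates across the same rows, keep the compound-only wells, and leave doses and timings unchanged.
4. Fill the incubator's water tray, keep plates away from the door, and check volumes before reading.

Compound-only wells should return to vehicle levels, and protection should come back with them. Only if either fails in the interior would I make fresh stock from powder and compare it with a frozen aliquot.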